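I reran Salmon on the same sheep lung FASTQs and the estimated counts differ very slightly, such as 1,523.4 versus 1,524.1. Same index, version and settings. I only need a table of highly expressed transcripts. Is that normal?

Yes, that's normal, and you can use either run. A difference of 0.7 in about 1,500 is under 0.05%, far smaller than the sampling noise in the count itself.

Salmon processes reads across several threads, so the order in which it sees them changes a little each time. That nudges its estimates of things like the fragment length distribution, and hence how it divides reads among transcripts that share sequence. This sharing is also why the counts are fractional.

For your table, rank by the TPM column in quant.sf, since NumReads favours longer transcripts. If you have several samples, use the mean or median TPM, and add gene names from the annotation matching your index. Near ties may swap places between runs, which doesn't matter. Keep one set of outputs, note the Salmon and annotation versions, and carry on.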